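Dear student,

An aphid's mouthparts are finer than a hair, and when frozen inside a leaf they show exactly where it was feeding. Pour liquid nitrogen straight onto the insect, though, and you tend to sweep it off and pull them out. Even a brief pour can undo a delicate arrangement, which brings me to your plan.

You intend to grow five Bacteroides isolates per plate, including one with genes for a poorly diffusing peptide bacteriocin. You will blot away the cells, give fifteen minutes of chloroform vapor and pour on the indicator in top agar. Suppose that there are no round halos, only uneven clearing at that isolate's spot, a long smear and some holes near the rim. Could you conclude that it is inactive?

You too will be tipping liquid onto something barely anchored, and such things often finish far from where they began. Think of the surface peptide as your aphid and the agar as your nitrogen, except that peptide can go on working wherever it lands. By writing off the plate as a botched overlay, you could discard a true producer.

So no, you couldn't. Smears and outlying holes can be real activity from these peptides, probably moved during pouring, although their position won't prove which isolate made them. Retest all five separately, with footprints marked and a producer-free control, and vary the pouring direction between replicates. If your candidate keeps inhibiting while the control lawn stays whole, count it as active, however untidy the clearing.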